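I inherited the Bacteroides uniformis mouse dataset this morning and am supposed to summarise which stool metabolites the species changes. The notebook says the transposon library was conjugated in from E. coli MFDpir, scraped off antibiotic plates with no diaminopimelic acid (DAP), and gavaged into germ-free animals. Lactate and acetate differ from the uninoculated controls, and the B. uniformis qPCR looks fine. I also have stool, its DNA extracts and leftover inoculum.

I should look for MFDpir before attributing anything. It could have survived selection and shifted both acids, invisible to our B. uniformis primers.

I'll plate the inoculum in air with and without DAP. Even if nothing grows, I'll shotgun-sequence the extracts against germ-free, blank and donor-spiked controls, then confirm any E. coli by culture and donor markers.

If only B. uniformis appears, I can write "monocolonised" with a detection limit. If both appear, I'll report a mixed exposure with both loads and request a donor-free repeat.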